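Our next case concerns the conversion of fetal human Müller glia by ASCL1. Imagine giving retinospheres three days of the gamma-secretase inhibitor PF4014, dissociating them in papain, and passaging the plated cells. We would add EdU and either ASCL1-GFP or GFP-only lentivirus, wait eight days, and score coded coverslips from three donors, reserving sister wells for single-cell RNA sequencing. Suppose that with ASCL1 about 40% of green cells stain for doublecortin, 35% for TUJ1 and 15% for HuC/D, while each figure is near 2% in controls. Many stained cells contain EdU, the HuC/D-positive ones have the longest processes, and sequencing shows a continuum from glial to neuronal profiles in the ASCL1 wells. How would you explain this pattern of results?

Let's suppose we announced glial conversion and were wrong. What could have slipped past our controls?

We might have trusted doublecortin when it also labels unconverted glia or progenitors. But those cells fill the GFP-only wells too, where just 2% stain. ASCL1 could induce doublecortin alone, but that wouldn't explain TUJ1, HuC/D, long processes and neuronal transcriptomes. Surviving neurons also fit poorly, since they should appear in controls and would not incorporate EdU.

So we go back to the step those controls can't see, which is the identity of the starting cells. Fetal progenitors resemble Müller glia, take up EdU and could respond to ASCL1. However, three days of gamma-secretase inhibition blocks Notch and pushes progenitors to differentiate, and replating and passaging then deplete the resulting neurons. To explain 40% staining, progenitors would have to escape that treatment in substantial numbers, remain almost non-neurogenic in controls and pass for glia in sequencing. A small contribution is plausible, but a dominant one is unlikely.

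We would therefore read this as ASCL1 reprogramming fetal Müller glia into immature neurons. EdU shows that many arose from cells that replicated DNA during the experiment. Doublecortin and TUJ1 appear early, while the smaller HuC/D population, with the longest processes, has probably progressed furthest. The sequencing continuum fits cells caught at different stages of that transition on day eight, although mature function remains untested.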